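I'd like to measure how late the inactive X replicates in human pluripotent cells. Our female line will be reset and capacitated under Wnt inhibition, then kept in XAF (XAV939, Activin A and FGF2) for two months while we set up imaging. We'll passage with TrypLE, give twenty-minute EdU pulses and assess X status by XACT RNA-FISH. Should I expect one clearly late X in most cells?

Consider the holding period first. You are parking freshly converted cells in something resembling their conversion medium, and trusting them to stay put. Dividing cells must continually rebuild a chromatin state, and the conditions that introduced it may not support that.

For restored X inactivation, XAF is a poor place to wait. Although Wnt remains inhibited, XIST is lost by about day fifty. The explanation is unknown and the evidence is from one line. I can't tell you how far replication timing will shift, but I suspect you would see less difference between the chromosomes and wrongly attribute it to pluripotency.

Bank the cells after capacitation, and when imaging is ready, expand them briefly in E8, which preserves XIST much longer. Don't leave the switch until afterwards, because E8 won't reverse erosion. Check XIST RNA-FISH together with H3K27me3 staining at baseline and at labelling, and at three weeks if you go that long. XACT can remain on a newly inactive X, so select nuclei by an overlapping XIST cloud and H3K27me3 domain, and analyse those that have lost both separately.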